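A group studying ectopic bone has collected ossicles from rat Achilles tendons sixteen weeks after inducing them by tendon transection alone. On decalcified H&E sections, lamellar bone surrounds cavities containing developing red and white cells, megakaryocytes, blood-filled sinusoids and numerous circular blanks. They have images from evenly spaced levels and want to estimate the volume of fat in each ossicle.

Processing solvents strip an adipocyte of its droplet, leaving a circular blank. Where bone has been grown in Matrigel, unresorbed gel can leave similar blanks, so blank area equals fat plus gel, and separating them takes perilipin and lipid staining. Transection alone introduced no material, making the gel term zero. The customary H&E reading therefore holds. Trace the thin-rimmed circles at each level, omitting vessels and tears. Because each level represents a slab of tissue, fat volume equals the total traced area multiplied by the distance between levels.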